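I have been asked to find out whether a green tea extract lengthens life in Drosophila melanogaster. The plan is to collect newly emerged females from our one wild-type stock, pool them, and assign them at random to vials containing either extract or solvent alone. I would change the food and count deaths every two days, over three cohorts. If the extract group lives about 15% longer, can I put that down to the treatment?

My first thought is whether the controls could be dying early for some unrelated reason. That can happen when a mutant and its control are maintained as separate stocks. One carries an unnoticed infection, probably Nora virus although other microbes may be to blame, and the other looks long-lived in cohort after cohort. With that design I would screen both stocks and, if either were positive or the control oddly short-lived, bleach embryos of both and start again.

But these females all come from one stock, and chance decides which food they get. Whatever microbes they carry go into both groups. Neither group has had a separate history in which to acquire its own infection, so weeks of cleaning are not needed to make this comparison fair.

A shared infection could still alter how large the benefit is, so I will report the size as applying to this stock under our conditions. I will run the three cohorts as planned, compare the survival curves in the usual way, and attribute a consistent difference to the treatment.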